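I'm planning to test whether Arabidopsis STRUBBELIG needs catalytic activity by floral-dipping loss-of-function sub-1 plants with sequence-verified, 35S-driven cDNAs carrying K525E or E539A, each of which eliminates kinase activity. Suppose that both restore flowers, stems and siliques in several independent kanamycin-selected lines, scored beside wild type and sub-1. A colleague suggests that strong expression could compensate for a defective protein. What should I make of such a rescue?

Your colleague's argument applies to a weakened enzyme. If a mutant kept a few percent of its activity, a large excess from the 35S promoter could bring total activity back above the required threshold. But your substitutions eliminate activity, and making more of an inactive protein does not restore catalysis. They also hit two different conserved residues, the lysine that positions ATP and the glutamate that pairs with it. Compensation would require both mutants to retain useful activity, and to do so across independent lines whose expression will probably vary considerably.

Those independent lines also make an insertion-site effect implausible, while scoring beside sub-1 and wild type shows that the recovery is real and how complete it is. The loss-of-function background supplies no functional SUB to do the work instead.

I would take the rescue at face value: STRUBBELIG does not need its own catalytic activity for its role in flower, stem and silique development. It most likely acts as an atypical receptor kinase, signalling through interactions with other proteins.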